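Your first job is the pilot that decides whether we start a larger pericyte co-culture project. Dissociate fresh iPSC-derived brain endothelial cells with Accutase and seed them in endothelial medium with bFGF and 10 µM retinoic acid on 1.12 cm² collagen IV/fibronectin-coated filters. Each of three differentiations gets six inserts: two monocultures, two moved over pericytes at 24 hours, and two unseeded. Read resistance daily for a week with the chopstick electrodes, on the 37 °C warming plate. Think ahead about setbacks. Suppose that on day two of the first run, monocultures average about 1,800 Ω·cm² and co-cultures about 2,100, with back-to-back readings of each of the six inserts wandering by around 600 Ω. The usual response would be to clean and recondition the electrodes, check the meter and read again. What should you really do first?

The gap between groups is 300 Ω·cm², which on 1.12 cm² filters is about 270 Ω. That is less than half the wander, so I cannot yet say anything about pericytes. I need to find where the instability comes from.

Could it be the cells? Barriers can change quickly around day two, and the co-cultures have just been moved. But all six inserts wander, including the two without cells, so biology cannot be the common cause. Temperature drift and chopstick placement both affect readings, yet a blank of this size typically reads only 100 to 200 Ω. A few degrees or a shifted tip should move that by tens of ohms at most, provided the tips are submerged. Swings of 600 Ω on a blank point to an electrical problem.

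Fouled or poorly chlorided electrodes, a loose lead or a failing meter could do that, so the usual response is reasonable. However, every reading also shares the warming plate. The meter senses a small voltage from a tiny alternating current, and the medium sits directly above a powered heater. Pickup from its supply or controller could disturb blanks and monolayers by similar amounts, as seen here. I have not shown that the plate is responsible, but if it is, reconditioning would cost hours and fix nothing, and the meter could still pass its resistor check. Separating these possibilities takes minutes and needs no cells. The plate has to be unplugged for that test, since switching it off may leave it coupled to the mains.

I am confident that the fault is in the measurement, while the plate is only the suspect that is quickest to test. I will first read one unseeded insert repeatedly, holding the electrodes still, with the plate running, then unplugged, then running again, quickly enough that the medium barely cools. If the wander follows the power, I will repeat today's readings and take all later ones on an unpowered, prewarmed block. If it persists, I will go on to the electrodes and meter.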